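To find plants defective in moving RNA between cells, geneticists make veins produce an RNA that whitens surrounding tissue. Defective plants may still develop white halos, probably because the RNA takes detours through the sap and through channels that the mutation largely spares.

To verify a drug's target, pharmacologists give cells a kinase mutated to resist it. That enzyme may be weakened although the cells grow normally, probably because a second kinase takes up the load. In each case, apparent success conceals a damaged part.

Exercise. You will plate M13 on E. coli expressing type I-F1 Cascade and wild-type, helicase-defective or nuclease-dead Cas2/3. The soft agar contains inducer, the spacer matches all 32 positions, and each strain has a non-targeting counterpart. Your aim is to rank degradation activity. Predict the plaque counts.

Solution. The experiment damages one process but observes only overall success, which an alternative process can preserve. Degradation matches the damaged channels or kinase, and target binding matches the detour. Expect similarly few plaques on all three targeting strains, inviting the false conclusion that both mutants work.

The fact you need is that this Cascade suppresses M13 even when Cas2/3 is absent. To obtain a ranking, transform the strains with a multicopy target plasmid and a non-target plasmid, in at least three independent experiments. Divide non-target by target colonies per microgram. Add a Cascade-only strain, which shows partial interference, and attribute to Cas2/3 only what rises above it.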